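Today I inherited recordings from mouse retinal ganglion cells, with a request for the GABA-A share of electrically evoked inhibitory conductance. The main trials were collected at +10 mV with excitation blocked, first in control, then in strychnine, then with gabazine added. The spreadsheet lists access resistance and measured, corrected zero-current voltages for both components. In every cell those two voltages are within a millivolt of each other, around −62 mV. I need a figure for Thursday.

A current ratio equals a conductance ratio only when the driving forces match. For GABA-A and glycine IPSCs, sharing chloride doesn't guarantee that. They can reverse 10–15 mV apart in a dialysed neuron, and up to around 30 mV below the Nernst prediction. Holding near either reversal then conceals that component, and I would need to compare the slopes of two current-voltage curves.

Experience differs among laboratories, so this has to be checked in the cells at hand. Here the spreadsheet settles it: the measured reversals agree in every cell. At +10 mV, each component has roughly 70 mV of driving force, and a millivolt of disagreement hardly matters. I can use the currents.

My steps will be as follows.

1. I'll exclude recordings whose access resistance drifted appreciably, since subtraction would count that drift as a drug effect.
2. I'll make sure no evoked response remains with both antagonists present.
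3. I'll remove the baseline from each sweep and average the repeats within each condition.
4. I'll measure mean current over one window for all conditions, starting with 4–20 ms after the shock, provided the artefact has ended.
5. I'll assign the response in strychnine to GABA-A receptors and the amount lost from control to glycine receptors.
6. I'll divide the strychnine response by the control response for each cell, then plot the individual fractions with a group summary.

The legend needs the stimulus and window, because prolonged stimulation or a later window can favour the more sustained component. I'll also say that these are somatic measurements, which may undercount remote synapses. One sentence giving the matching reversals will justify labelling the axis as a conductance fraction. No new recordings are needed before Thursday.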